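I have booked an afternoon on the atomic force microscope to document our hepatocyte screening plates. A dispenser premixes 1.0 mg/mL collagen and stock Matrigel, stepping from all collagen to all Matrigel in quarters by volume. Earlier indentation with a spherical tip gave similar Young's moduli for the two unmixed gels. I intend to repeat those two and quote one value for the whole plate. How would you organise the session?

Spend most of it on the mixed wells, because matching ends tell you little about the middle. Premixing lowers the concentration of both networks, and each loses stiffness disproportionately. Fibrils also become fewer and shorter. I would anticipate little change at 25% Matrigel, with the 50% and 75% wells falling beneath both unmixed gels. Indentation should reveal this just as shear testing would, since the softness belongs to the material.

Bring three or more independent preparations of all five compositions, made from the same Matrigel lot. Keep temperature, tip, speed and indentation depth constant, and sample several spots per well. Start with the ends and the 50% blend, then do 75% and 25%. The location and size of the drop are not well established, so skip none of them.

Quote a separate modulus for each composition, and flag hepatocyte results from softer wells as confounded by mechanics and fibril structure. For future plates, you can dispense a stronger collagen stock to one final concentration, but indent those too before calling them matched.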